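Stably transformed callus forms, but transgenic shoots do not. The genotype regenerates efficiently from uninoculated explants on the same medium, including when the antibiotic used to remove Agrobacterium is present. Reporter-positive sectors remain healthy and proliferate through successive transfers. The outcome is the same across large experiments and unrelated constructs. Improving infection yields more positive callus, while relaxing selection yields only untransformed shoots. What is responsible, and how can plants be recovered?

Suspect the hormones first, since a medium that regenerates uninoculated tissue may not suit transformed cells under selection. This varies with genotype, so re-screen on inoculated explants under selection, with your current medium as a control. Cross a few cytokinin levels with different auxins, such as IAA versus IBA at 0.1 to 0.5 mg/L in steps of 0.1, because auxins aren't interchangeable and the useful range may be narrow. Keep each combination from preculture through shoot formation, and count reporter-positive shoots, allowing about 150 explants each.

Alternatively, Agrobacterium is transforming cells that can make callus but not shoots, while the regenerative cells, often in another layer, escape infection. Check this in parallel by sectioning reporter-stained explants and comparing the positive cells with where buds originate.

If they differ, redirect delivery by cutting or pricking through the shoot-forming zone, or using brief sonication and vacuum infiltration. Compare younger explants and zero to four days of preculture, scoring expression in that zone specifically. If it stays negative, try another strain, bombardment, or an explant with accessible regenerative cells, such as embryonic axes or embryogenic callus.

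Failing that, make the transformed cells regenerative by including GRF4-GIF1, or inducible or excisable WUS, BBM or ipt, since continuous expression of those three causes abnormalities.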